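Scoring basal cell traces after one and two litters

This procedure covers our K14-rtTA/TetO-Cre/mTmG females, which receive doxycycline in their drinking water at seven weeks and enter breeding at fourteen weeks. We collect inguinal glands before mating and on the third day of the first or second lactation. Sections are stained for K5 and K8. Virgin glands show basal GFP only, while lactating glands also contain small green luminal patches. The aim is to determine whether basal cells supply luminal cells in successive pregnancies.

1. **Breed a never-induced group for each collection.** These females must carry all three transgenes and match the traced mice in lactation day and parity. This step matters most because the driver can label luminal cells during pregnancy without doxycycline, potentially producing every patch you see. Virgins have not been pregnant and Cre-negative mice cannot leak Cre, so neither is a substitute.

2. **Score both groups alike.** Record luminal clones per epithelial area, cells per clone and the percentage of luminal cells labeled. Normalizing prevents differences in sampled tissue from looking like differences in labeling. Do not treat a K14-negative patch as free of leak, because GFP persists long after transient Cre expression.

3. **Subtract the never-induced mean from the induced mean at each parity.** Use one value per mouse, since sections from one animal are not independent. Without an excess, the patches give no evidence of basal origin. An excess can be assigned to induction, but may include luminal cells marked at seven weeks.

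4. **Examine the adjoining basal layer.** A patch with no green basal neighbor probably recombined within the luminal lineage. In a heavily labeled basal layer, green neighbors are expected by chance.

5. **Follow up any excess with a luminal trace.** Label almost all luminal cells using K8-rtTA, with its own never-induced group because drivers differ. Score ducts and alveoli separately so that a local change is not hidden. The labeled fraction normally stays stable across pregnancies. A fall supports basal input only after expansion of unlabeled luminal cells is excluded.

6. **Report patches as probable driver leak until the controls are scored.** Evidence for the leak is sparse and gives no dependable rate, so use our own measurements. Note any transplantation, luminal ablation or luminal Rank deficiency, because real conversion may accompany leak under those conditions.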